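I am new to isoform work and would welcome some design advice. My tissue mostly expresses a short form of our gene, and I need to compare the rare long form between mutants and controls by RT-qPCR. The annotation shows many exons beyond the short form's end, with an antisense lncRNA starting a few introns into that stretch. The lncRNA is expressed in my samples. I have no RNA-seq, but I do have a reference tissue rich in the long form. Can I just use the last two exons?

Anchor your forward primer upstream of the lncRNA's promoter, reading in the host's direction. Such a promoter can also make a sense RNA that splices an unannotated exon onto the host's later exons. Your proposed pair would amplify both identically, overstating the long form and potentially masking an increase. The evidence comes from mouse cardiac Trdn, but without RNA-seq you should assume your later exons are shared too.

Map the promoter and the short form's terminal exon, using public H3K4me3 or open chromatin tracks if possible. Choose an upstream junction that the short form lacks, or put the primers in host exons on either side of the promoter. Always cross a splice junction, since antisense transcription can exceed its annotated span.

Run your last-exon pair too. For each pair, compute Q = E^(Cq of reference − Cq of sample), where E is its per-cycle amplification factor. A large distal excess calls for 5′ RACE. If there proves to be no internal sense RNA, your original design is usable. Finally, use long-range PCR or protein size to distinguish the full-length form from intermediate ones.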